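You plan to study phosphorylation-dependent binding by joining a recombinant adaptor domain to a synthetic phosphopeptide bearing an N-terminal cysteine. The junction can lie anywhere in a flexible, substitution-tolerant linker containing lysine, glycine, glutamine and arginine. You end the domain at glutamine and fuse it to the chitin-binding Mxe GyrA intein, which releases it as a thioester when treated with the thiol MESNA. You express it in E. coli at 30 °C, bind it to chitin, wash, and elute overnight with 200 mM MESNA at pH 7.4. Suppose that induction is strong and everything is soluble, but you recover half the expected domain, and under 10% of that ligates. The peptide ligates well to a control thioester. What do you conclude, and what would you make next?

For a molecule to count as ligated, it has to stay on the intein through the wash, leave as a thioester, survive the night in that form and then meet the peptide. Recovery only tells me that it left the column, so I could be collecting perfectly soluble protein with a dead end.

Could cleavage inside the bacteria explain this? That would lower the yield, but the freed domain would wash away. Incomplete thiolysis would also lower the yield, leaving precursor on the beads. Either could account for my missing half, but neither explains why the recovered half is unreactive. The peptide works with the control, so its cysteine is available, and a flexible linker makes a buried junction unlikely.

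That leaves survival of the thioester. Some hydrolysis is inevitable, but losing over 90% overnight at pH 7.4 would be surprising for an ordinary MESNA thioester. Is there a better placed nucleophile than water? The terminal glutamine has one. Its side-chain amide nitrogen can attack the activated carbonyl, closing a six-membered glutarimide and expelling MESNA. I know glutamine thioesters can work in ligations, but mine waits all night with no peptide to capture it. The imide would look the same on a gel and would barely ligate.

I could shorten the elution, but that would sacrifice more yield. Adding peptide during cleavage might capture the thioester in time, though it spends phosphopeptide fighting a side reaction I can remove by moving the junction.

Which residue should it be, then? Lysine has an amine that can close a seven-membered lactam, and activated arginine can close a six-membered one. Glycine has no side chain to attack with, and I know its thioesters ligate quickly. It may not give the best intein cleavage, and labs report mixed results on whether it outperforms the other three, but the chance of usable product matters more.

I think glutarimide formation is the likeliest cause, though it remains unproven. I will remake the fusion ending at a linker glycine and take intact masses of the old and new eluates. Relative to the free acid, I expect the old to be 18 daltons lighter and the new about 124 heavier.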